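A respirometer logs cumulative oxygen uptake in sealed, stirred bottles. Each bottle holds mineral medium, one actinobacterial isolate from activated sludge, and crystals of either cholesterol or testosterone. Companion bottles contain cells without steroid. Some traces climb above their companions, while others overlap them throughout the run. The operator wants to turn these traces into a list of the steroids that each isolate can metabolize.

Write the oxygen uptake under delivery condition d as U(d) = B(d) + qM(d). Here B is background respiration, M is steroid metabolized, and q is oxygen consumed per unit metabolized. Subtracting a matched steroid-free bottle estimates qM(d).

M(d) is positive only if the cells have the enzymes and condition d lets them act on the steroid. A zero difference cannot show which requirement failed.

Suitable delivery depends on the strain and steroid together. Neither water solubility nor activity on another steroid predicts it, and one carrier cannot stand in for another. It follows that d must be varied within each negative pair.

Run no carrier, 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol separately, confirming tolerance on a known substrate. Since carriers may change B, each needs its own inoculated blank. Include uninoculated steroid bottles too, and confirm activity in whole-bottle extracts using removal = 1 − (steroid with cells ÷ steroid without cells).

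Any reproducibly positive condition establishes metabolism. Otherwise, repeat all three with an additional growth substrate, measuring removal and metabolites, before reporting "not detected under these conditions".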